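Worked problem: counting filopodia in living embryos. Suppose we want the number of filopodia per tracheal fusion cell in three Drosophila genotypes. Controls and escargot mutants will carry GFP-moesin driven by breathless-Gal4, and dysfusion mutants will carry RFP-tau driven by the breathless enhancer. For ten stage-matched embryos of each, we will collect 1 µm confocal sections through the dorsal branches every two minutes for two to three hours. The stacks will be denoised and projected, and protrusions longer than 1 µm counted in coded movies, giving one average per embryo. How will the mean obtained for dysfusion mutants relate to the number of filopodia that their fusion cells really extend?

You can only count a protrusion if the marker enters it, so consider where each of yours goes. GFP-moesin binds filamentous actin, which forms the core of a filopodium, and labels these thin processes along their length. Tau binds microtubules, which occupy the cell body and thicker extensions but enter only a minority of filopodia, often briefly or just at the base. A fusion cell could therefore be covered in filopodia and look fairly smooth with RFP-tau.

Some unbound RFP-tau may diffuse into them, but a process roughly 0.1 to 0.3 µm wide holds very little, and denoising and projection won't reliably recover so faint a signal. For the counts to be comparable, tau would have to reveal nearly the same fraction of filopodia as moesin does, over more than 1 µm of their length. It is likely to miss most. Either marker might also alter the cytoskeleton when strongly expressed, but that is probably minor beside the difference in visibility. Because only the dysfusion mutants carry tau, the detection loss will look like a genotype effect.

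Your dysfusion mean will probably fall well below the true number, mainly reflecting protrusions that contain microtubules. It could suggest a loss of filopodia even if the mutants make a normal or increased number, and these movies provide no correction factor. Put breathless-Gal4 and GFP-moesin into the dysfusion background and image all three genotypes identically. Controls carrying RFP-tau would give you a fair comparison of microtubule-containing extensions, but still no filopodial count.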